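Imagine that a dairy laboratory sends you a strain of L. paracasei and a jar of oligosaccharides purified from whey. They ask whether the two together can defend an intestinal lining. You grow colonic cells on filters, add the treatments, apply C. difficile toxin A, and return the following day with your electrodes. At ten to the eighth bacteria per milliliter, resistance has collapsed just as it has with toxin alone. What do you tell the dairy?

Tell them you have tested only one dose, and probably a poor one. These partners can work best with few bacteria and lose their joint effect above ten to the seventh. Growth may be part of the reason: given all night, a heavy inoculum reaches full density without help from the sugars.

So begin around ten to the fifth cfu per milliliter. Build a tenfold ladder of washed bacteria from ten to the third through ten to the eighth, with and without oligosaccharides, and challenge every rung. Express resistance as a fraction of baseline, then subtract the toxin-only fraction to get the benefit. From the combination's benefit, subtract each ingredient's own. The largest remainder marks your dose. If it falls at either end, lengthen the ladder.

Could you save filters by picking a dose that leaves unchallenged cells intact? No, because an overdose can pass that test. Could you exclude acidic wells? You might discard your best, since protection can occur at pH five.

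Our starting figure comes mainly from one strain and one cell line, so verify your optimum independently.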